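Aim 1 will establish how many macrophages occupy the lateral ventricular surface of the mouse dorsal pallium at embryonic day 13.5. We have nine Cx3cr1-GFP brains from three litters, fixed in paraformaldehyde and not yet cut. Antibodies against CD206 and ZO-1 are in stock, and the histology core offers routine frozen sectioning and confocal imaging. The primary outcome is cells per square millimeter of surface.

We will not use frozen sections for this outcome. These macrophages sit on the wall without tissue around them, and they detach even from slide-mounted cryosections. Density then reads low, and dislodged cells appear to have been floating.

Brains will be embedded in agarose with the ventricles closed and cut on a vibratome at about 500 µm. **Each slice will then be embedded again before staining**, because cutting opens the lumen. With minimal handling, we will drip on 2–3% low-melting agarose near 37°C, add a coverslip, and remove it once the gel sets. CD206 and ZO-1 staining will proceed through the gel for one to three days, with conditions settled in a pilot.

We will image evenly labeled depths away from the cut faces and divide attached cells by ZO-1 surface area for each embryo. Unattached cells will be listed separately.

This preparation gives densities near those in life, but its validation is limited. We will therefore compare GFP cell positions before and after staining, and flag bare patches or clumps.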